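Anyone buying the yeast Pichia X-33 would assume that "wild type" means it makes histidine normally. I read today that it has a faulty enzyme in that pathway. It grows without histidine, but slowly, so the medium gets blamed for the strain's limitation.

Wheat mappers put similar trust in lines lacking a chromosome end. One can secretly retain a scrap of the tip, and markers on that scrap are then placed too near the centromere. Both labels leave out something that shapes the result.

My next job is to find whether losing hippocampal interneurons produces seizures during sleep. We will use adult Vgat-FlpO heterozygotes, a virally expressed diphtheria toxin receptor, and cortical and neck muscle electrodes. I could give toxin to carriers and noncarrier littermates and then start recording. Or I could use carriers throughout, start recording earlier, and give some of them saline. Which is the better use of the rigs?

"Driver line" is another incomplete label, and anything it omits will pass for a treatment effect if only the treated group belongs to that line. Like slow growth in X-33, seizures may come with the stock. Indeed, injected and implanted Vgat-FlpO heterozygotes can seize without ablation, although this rests on one colony and the reason is unsettled. The first design could therefore exaggerate what cell loss does during sleep.

I can't feed this problem away as I could the yeast's, so I must measure it, using the second design. I'll randomize carriers to toxin or saline, and include some with reporter virus plus toxin. After two weeks' recovery, all get at least a week of continuous video-EEG before dosing and four weeks after. My estimate will be the change in sleep seizure frequency in ablated carriers minus the change in control carriers.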